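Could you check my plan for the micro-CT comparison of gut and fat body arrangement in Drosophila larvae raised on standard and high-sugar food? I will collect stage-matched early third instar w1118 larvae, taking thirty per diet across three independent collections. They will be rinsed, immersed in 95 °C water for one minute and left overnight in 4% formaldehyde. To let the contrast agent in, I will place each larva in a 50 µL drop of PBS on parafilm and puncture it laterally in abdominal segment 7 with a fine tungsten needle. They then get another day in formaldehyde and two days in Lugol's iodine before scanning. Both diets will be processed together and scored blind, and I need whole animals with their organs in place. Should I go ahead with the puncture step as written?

The thing that would worry me about puncturing a larva is its internal pressure. A live one is a bag of haemolymph squeezed by body wall muscle, so a small hole can send gut and fat body spilling out, destroying exactly the arrangement you want to score. But your needle goes in after a minute at 95 °C and a night in formaldehyde. An animal that small heats through within seconds, which stops the muscles and coagulates the proteins in the haemolymph and tissues. Even if formaldehyde crosses the intact cuticle poorly, the heat should already have removed the driving force and set the organs in place.

The drop of PBS doesn't trouble me for much the same reason. Fresh fat body is loose and buoyant and could drift through a wound, whereas yours should be firm by then. Heated membranes will also no longer sustain much of an osmotic gradient, so I wouldn't expect the high-sugar larvae to swell because their haemolymph was more concentrated. The drop mainly keeps them from drying while you work.

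The needle could nick a fat body lobe or a bit of hindgut. However, a fine lateral puncture in segment 7 should leave only a small mark at a known site, away from most of the midgut loops. That does leave the iodine some distance to travel to the head, but an early third instar is only two or three millimetres long, and two days should be ample.

Lugol's can shrink soft tissue, and a more lipid-rich fat body may shrink a little differently. That would matter more for absolute volumes than for which organ lies where, and it isn't a reason to change the puncture. You have already dealt with the developmental delay on high sugar by matching stage, while joint processing and blind scoring cover the likely handling biases.

I'm fairly confident you will get whole animals with their organs in place. Go ahead with the puncture as written.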